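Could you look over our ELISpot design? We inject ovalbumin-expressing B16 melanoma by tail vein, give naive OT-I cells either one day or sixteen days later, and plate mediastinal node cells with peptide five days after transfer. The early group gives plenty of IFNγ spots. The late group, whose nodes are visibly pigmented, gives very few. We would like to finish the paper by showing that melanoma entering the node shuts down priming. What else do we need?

You need recipients with established nodules and clean nodes. Your groups differ in both invasion and time since injection, and the early response is probably driven by dying inoculum. Expect small, settled nodules to activate OT-I cells yet generate few IFNγ producers, even before any spread.

1. Add a transfer around day 7, plus unchallenged recipients. Keep the five-day harvest, and relabel day 1 as the positive control.
2. Include a stable, noninvasive line carrying ovalbumin, since yours may reach the node during the assay.
3. Test nodes on transfer and harvest days by qPCR for a melanoma transcript, setting the cutoff from unchallenged nodes.
4. An empty well cannot tell you whether cells saw antigen. In companion mice, stain CD69 at 24 hours and check dye dilution at harvest. Express spots per donor cell plated.

If cells in tumor-free nodes raise CD69 and divide but make few spots, invasion is unnecessary. The same result with the stable line makes progressive growth unnecessary too. Findings vary between laboratories, so let these groups decide your claim.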